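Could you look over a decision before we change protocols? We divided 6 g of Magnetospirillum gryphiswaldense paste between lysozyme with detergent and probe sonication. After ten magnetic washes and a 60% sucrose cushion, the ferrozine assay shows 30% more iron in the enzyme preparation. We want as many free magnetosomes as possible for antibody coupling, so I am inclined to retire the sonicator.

Readings like yours can arise when intact cells follow the magnet and cross the cushion. They bring all their iron, perhaps only 25–45% of it magnetite, so weaker lysis looks more productive.

Before switching, measure each method's unlysed fraction, u, by counting cells before and after treatment with a permeant DNA stain. Estimate the inflation as 1 + ku/[f(1 − u)], taking f, the magnetite share, as 0.25–0.45 and k, cell recovery relative to magnetosomes, as 0–1. Leaving one cell in ten unbroken could add about 25–45%, enough to explain your entire advantage.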